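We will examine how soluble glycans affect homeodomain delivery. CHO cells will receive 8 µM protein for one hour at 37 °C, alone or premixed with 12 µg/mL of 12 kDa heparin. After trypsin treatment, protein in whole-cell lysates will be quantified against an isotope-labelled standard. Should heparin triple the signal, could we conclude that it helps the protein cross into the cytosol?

The proposal pairs a protein with a much smaller number of chains, each able to bind it several times over. Mixtures like this can condense into large particles, and cells handle particles differently from dissolved molecules. A change in amount may therefore conceal a change in route and destination.

Here there are eight proteins to a chain that accommodates about three. Micrometre-sized aggregates are plausible, and any that sit in endosomes will escape trypsin and be counted in the lysate. The authors could claim better delivery when no more protein has reached the cytosol.

That conclusion would not follow. When protein exceeds its binding sites, long heparin can raise total uptake severalfold, probably by endocytosis of the complexes. It may also lower it, as happens with another cationic peptide, so I request a series from 3 to 200 µg/mL, spanning the estimated equivalence at 32. Inhibition is expected by about 100. Please add dynamic light scattering of protein alone and of low-dose and high-dose mixtures. Repeat any enhancing dose at 4 °C, against protein alone at 4 °C, because cooling itself can halve uptake. Include a 20-residue heparin as well. If the increase comes with particles, reverses in the cold and is absent with short chains, report it as aggregate endocytosis, and measure cytosolic delivery separately.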